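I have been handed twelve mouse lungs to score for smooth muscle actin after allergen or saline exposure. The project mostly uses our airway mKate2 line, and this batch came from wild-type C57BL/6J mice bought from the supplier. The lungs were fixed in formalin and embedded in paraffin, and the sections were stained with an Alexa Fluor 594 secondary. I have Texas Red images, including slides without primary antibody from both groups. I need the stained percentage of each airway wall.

My first question is whether anything besides the antibody could light up this channel. In our reporter line, something could. Native mKate2 fluorescence can last through formalin, wax and dewaxing, and Texas Red filters collect it along with Alexa Fluor 594. Expressing cells would then be counted as actin, so I would image an unstained section and probably change dyes.

These lungs, however, came from purchased wild-type animals. They never made mKate2, so there is none to survive. The existing images are suitable, and I can threshold them as usual.

I will confirm that exposure was constant, then outline the airway walls with the group labels hidden, leaving out neighbouring vessels. I will choose one cutoff that leaves the no-primary slides almost empty, looking at both groups because inflammation can alter autofluorescence. For each airway, the result is 100 times the wall area above that cutoff divided by the total wall area. Finally, I will average the airways within each mouse and compare allergen with saline.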